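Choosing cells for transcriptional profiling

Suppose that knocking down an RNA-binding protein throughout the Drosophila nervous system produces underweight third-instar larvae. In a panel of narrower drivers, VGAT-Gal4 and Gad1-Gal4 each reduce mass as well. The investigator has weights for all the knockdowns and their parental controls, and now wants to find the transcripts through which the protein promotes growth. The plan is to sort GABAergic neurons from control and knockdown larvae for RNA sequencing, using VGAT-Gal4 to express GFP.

Before sorting, establish which cells cause the phenotype. The common versions of these drivers label different larval populations, each only partly GABA-positive. VGAT-Gal4 also labels the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 does not. The two knockdowns could therefore reduce mass through separate neurons. With only seven IPCs per hemisphere, the relevant transcript changes could be lost in a bulk VGAT-Gal4 sample. Routine controls will not reveal this, because an IPC effect should be blocked by pan-neuronal Gal80 and spared by tsh-Gal80.

1. Cross both drivers to a reporter and stain for Ilp2 and GABA, including the age at which weights first diverge.
2. Drive the RNAi with Ilp2-Gal4 alongside the original drivers, weighing each sex separately. Light larvae implicate IPCs, although this driver is also weakly active in some nerve cord neurons. Do this even if phospho-Akt is normal, since IPCs appear able to affect size independently of insulin-like peptides.
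3. Combine VGAT-Gal4, UAS-RNAi, Ilp2-LexA and LexAop-Gal80 to protect the IPCs. Compare knockdown with matched controls, with and without protection. Full rescue implicates IPCs, partial rescue suggests several sites, and no rescue points elsewhere.
4. Confirm that the protein returns in IPCs, or that the reporter disappears. Protection can be incomplete in about a fifth of larvae, imitating a second site. Its use with VGAT-Gal4 is an extension from Ilp2-Gal4, so this check matters.
5. If Ilp2-Gal4 and Gad1-Gal4 each give partial effects, combine them. A stronger effect approaching pan-neuronal knockdown supports additive contributions.

Let the outcome determine the sort, since the functional evidence behind this concern comes from one gene and this protein may act elsewhere. If both populations contribute, profile them separately. Call the second sample "Gad1-Gal4-expressing cells" until an intersectional experiment, validated by GABA staining, shows that its GABA-positive subset is responsible.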